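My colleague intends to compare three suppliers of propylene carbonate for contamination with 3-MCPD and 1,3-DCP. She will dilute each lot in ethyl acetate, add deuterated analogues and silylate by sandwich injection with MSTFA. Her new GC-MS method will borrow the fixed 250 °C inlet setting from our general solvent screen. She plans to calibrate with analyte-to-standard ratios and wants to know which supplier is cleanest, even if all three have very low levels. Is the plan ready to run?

The deuterated analogues should stay, but the borrowed inlet setting needs attention. With this injection technique, these two compounds give larger peaks near 100 °C than at 200–250 °C. Giving up that sensitivity could leave her with three nondetects and no ranking. Her calibration would not reveal the loss, because each analogue is lost in proportion to its analyte and the ratio still looks fine.

Not every lab gets the same result, so she should compare settings on her instrument before running the lots. Each injection should contain 1 µL of MSTFA, a 0.2 µL air gap and 1 µL of standard, with the split closed for 60 seconds. She needs three injections at each of 100, 150 and 250 °C. There is no reason to go colder, where peaks become smaller and more erratic.

She also needs a sample that has already reacted. For this, she should seal 20 µL of standard with 20 µL of MSTFA, leave the cap unpierced and heat the vial for 60 minutes at 70 °C. Then she should inject 2 µL, without extra reagent, at all three temperatures.

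The comparison must use raw areas. Dividing each sandwich area by the best reference area gives an apparent yield that covers reaction and transfer together. A value under one half is to be expected even at 100 °C, and the analogues, added at the start of preparation, will cancel proportional losses.

If cooling helps the sandwich alone, she should take the setting where her weaker compound is largest and repeatable. If it helps the reference too, she should run cooler and look over the liner and injection volume. If 250 °C matches or beats the other settings, she can run the suppliers' lots as planned.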